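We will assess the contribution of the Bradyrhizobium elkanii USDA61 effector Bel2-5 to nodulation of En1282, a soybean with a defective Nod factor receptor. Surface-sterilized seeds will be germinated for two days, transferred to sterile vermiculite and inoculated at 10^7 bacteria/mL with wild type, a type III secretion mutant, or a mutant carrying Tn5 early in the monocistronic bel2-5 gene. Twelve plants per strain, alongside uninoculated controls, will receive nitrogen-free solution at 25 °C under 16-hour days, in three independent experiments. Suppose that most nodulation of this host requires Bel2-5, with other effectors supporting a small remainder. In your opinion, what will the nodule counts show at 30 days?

A USDA61 cell washed into the vermiculite spends its first hours moist, at a comfortable temperature and close to a young root. Its secretion system may be largely switched off on arrival, but root isoflavones induce it over the following hours, and fresh root tissue keeps appearing. Its Nod factors go essentially unheard by En1282, so nodulation depends on injected effectors. The secretion mutant delivers none, while the bel2-5 mutant delivers all but one.

The Tn5 insertion could also silence downstream genes, making Bel2-5 seem more important than it is. That would require a neighbour needed for nodulation to depend on the same transcript. Since bel2-5 is monocistronic, this is unlikely, and an early insertion should simply remove the effector. Meanwhile, the nitrogen-starved plant remains receptive, and nodules begun in the first weeks will persist until counting.

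At 30 days, wild type should therefore give clearly the most nodules, although probably fewer than on a normal soybean. The bel2-5 mutant should give a small fraction of that number, with a few nodules on some plants and none on others. The secretion mutant should give essentially none, and uninoculated controls none. The gap between the two mutants represents what the other effectors achieve without Bel2-5.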